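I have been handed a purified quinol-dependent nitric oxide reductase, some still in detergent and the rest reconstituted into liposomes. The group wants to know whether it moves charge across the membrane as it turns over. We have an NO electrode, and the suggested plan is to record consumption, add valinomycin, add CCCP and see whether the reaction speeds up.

What would an unchanged rate tell me? Very little, because valinomycin can inhibit this kind of enzyme directly. Losing about a third of the activity would erase a 1.5-fold stimulation, and adding CCCP afterwards would leave the inhibitor in place. The evidence for this is narrow, so I need to check our protein.

I'll begin with the detergent stock, where no gradient can form. Using our working concentrations and donor, I'll assay solvent, each ionophore and both together, then calculate f = rate with ionophore / rate with solvent. If CCCP gives f near 1, I'll use it alone, at about 10 µM, on fresh liposomes.

I need separate coupled and uncoupled traces, run to exhaustion. High NO can preferentially suppress the uncoupled rate, so I'll read both slopes at one low concentration, probably 5–10 µM. Uncoupled divided by coupled gives the respiratory control ratio.

A reproducible value near 2 would support electrogenicity, though not pumping, provided a second donor agrees and a non-electrogenic reductase shows no stimulation. If it stays near 1, I'll measure membrane potential directly.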